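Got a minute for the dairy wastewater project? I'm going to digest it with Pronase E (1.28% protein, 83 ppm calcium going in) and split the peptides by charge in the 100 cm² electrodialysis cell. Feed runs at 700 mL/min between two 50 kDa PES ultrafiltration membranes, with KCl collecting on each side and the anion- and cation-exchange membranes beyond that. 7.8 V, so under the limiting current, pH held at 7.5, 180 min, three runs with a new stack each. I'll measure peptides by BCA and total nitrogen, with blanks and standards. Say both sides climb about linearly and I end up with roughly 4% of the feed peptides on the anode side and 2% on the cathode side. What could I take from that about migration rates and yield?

I'll follow the protein from the digest onwards. Pronase cuts extensively, giving short peptides and free amino acids, all far below 50 kDa. At pH 7.5, anions head towards the anode and cations towards the cathode, while nearly neutral material mostly stays in the feed.

At the ultrafiltration membranes, peptides or calcium salts could deposit. But 83 ppm calcium is only about 2 mM, the feed is flowing, there is no filtration pressure building a cake, and staying below the limiting current restrains local pH swings. Fouling severe enough to change my interpretation should flatten the accumulation curves. Both stay linear, and each stack is new, so progressive fouling or damage looks minor. Some early adsorption could occur, but that would not invalidate the amount actually collected.

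Once in the KCl, most peptides should be retained by the ion-exchange membranes, although some amino acids could stick or pass through. At the assay, BCA responds unevenly to composition and misses most free amino acids and dipeptides, while total nitrogen includes them along with any ammonium or urea. That could shift the exact percentages, so I would compare each fraction with the digested feed by the same method. Agreement between the two assays would make a large distortion unlikely.

I would take the result as steady migration, averaging about 1.3% of the feed peptides per hour towards the anode and 0.7% towards the cathode, for about 6% recovery in three hours. Starting from 12.8 g/L, that is roughly 0.51 and 0.26 g per litre of feed. Over 100 cm² per membrane, the fluxes are about 17 and 8.5 g/m²/h multiplied by the feed volume in litres. The twofold anionic advantage is plausible for largely acidic milk proteins. With no plateau, 6% is the yield under these conditions, and more time or membrane area should raise it.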